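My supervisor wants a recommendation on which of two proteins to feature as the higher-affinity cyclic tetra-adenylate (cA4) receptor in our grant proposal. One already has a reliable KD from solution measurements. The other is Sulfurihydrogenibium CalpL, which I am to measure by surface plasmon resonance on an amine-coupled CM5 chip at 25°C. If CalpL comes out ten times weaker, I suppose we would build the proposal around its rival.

A tenfold gap could point the wrong way. Densely coupled CalpL assembles into an active nuclease and cleaves cA4, and the fit treats product loss as unbinding, understating affinity about 50-fold.

I need progressively thinner surfaces, so I will halve the coupling concentration from 1000 nM until the cA4 KD stops decreasing. Alongside it I will run 2′F-cA4, checked by HPLC for cleavage resistance, and expect the two to converge. I will give my supervisor both numbers and rank the receptors using CalpL's low-density cA4 plateau.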